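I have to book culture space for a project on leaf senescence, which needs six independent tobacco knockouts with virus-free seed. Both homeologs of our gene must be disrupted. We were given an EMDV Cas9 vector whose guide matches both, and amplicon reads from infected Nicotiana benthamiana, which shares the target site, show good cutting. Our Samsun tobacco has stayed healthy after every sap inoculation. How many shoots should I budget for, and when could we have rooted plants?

Budget for about 60 shoots and roughly five months from sowing to rooted plants, with seed production afterward.

Your yield depends most on delivery. Graft with tobacco as the rootstock. Source-sink reasoning would put it on top, but that gives only about a third as much editing. The evidence is limited and the mechanism unproven, so measure your own leaves before filling the culture room.

1. Under insect-proof containment, choose healthy plants six to eight weeks old with matching stems.
2. Decapitate the tobacco, keeping several leaves and their buds. Split the stem about 1 cm, insert a wedge-cut N. benthamiana shoot, and wrap it.
3. Heal for seven days at 27°C and 80% humidity in continuous light, then grow at 25°C with 16-hour days.
4. Rub fresh infected N. benthamiana sap onto two scion leaves, then rinse.
5. Keep the tobacco side shoots. Expect scion symptoms in two weeks and tobacco symptoms two weeks later. After another week, collect young, symptomatic tobacco leaves.
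6. Sequence each homeolog, divide indel reads by total reads, and choose the best leaves.
7. Culture sterilized discs without selection on Murashige and Skoog medium with 1 mg/L benzylaminopurine for four to six weeks. Root shoots without hormone for about three weeks.
8. Genotype every target copy and test for virus by RT-PCR.
9. Self the knockouts, then confirm inheritance and virus loss in their progeny, because chimeric edits may not transmit.

Sizing the culture directly from leaf editing would leave you short. The edited fraction of regenerants is only about half that figure, apparently because infected cells regenerate poorly. Complete knockouts are scarcer, so allow for one in seven from well-edited leaves. Six divided by one-seventh is 42, and 60 gives a margin. Only about a tenth of regenerants will be both edited and virus-free, so keep infected knockouts too, since their seedlings should be clean.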